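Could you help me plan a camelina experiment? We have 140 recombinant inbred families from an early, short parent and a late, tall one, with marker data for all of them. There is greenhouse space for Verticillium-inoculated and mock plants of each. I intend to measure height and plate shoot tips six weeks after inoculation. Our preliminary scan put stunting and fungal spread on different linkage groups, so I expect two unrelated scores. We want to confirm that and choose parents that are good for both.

Your families probably mature at different speeds, which can correlate the scores even if their loci differ. In Arabidopsis, slow families can be more stunted but less colonised, leaving the healthiest-looking ones with more fungus. The evidence is narrow, and in Brassica crops worse symptoms can accompany more fungus, so establish the direction in camelina.

1. Record days to maturity, D, on the mock plants. Infection can hurry slow families more than fast ones, distorting the inoculated dates.

2. Calculate H as each family's mean inoculated height divided by its mean mock height, so that inherited shortness does not count as disease.

3. Replace the six-week harvest with sampling at each family's first fruit maturity, because shoot invasion starts around flowering. Score colonisation, C, as the percentage of tips yielding fungus. Plating detects light colonisation better, while qPCR separates heavily colonised families better and may give weaker correlations.

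4. Calculate r(H,D) × r(C,D). This is the key step, because it gives the correlation to expect from timing alone. If both terms were −0.55, you would expect about +0.3, and choosing parents by appearance would mildly favour fungal spread.

5. Find what remains with the partial correlation, [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)]. Resample families with replacement for an interval. A narrow interval around zero means that timing could account for the association, although it does not prove causation.

6. Repeat in another season with shared reference lines, and analyse each run separately. Stunting ranks can reverse between seasons even when colonisation ranks hold.

7. Map H, C and D separately and compare their loci, remembering that overlap could be linkage or pleiotropy. If H gives no reproducible loci, map inoculated height without the genetic dwarfs and confirm that those loci are absent in the mocks.

Then choose parents that meet separate thresholds for H and C.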